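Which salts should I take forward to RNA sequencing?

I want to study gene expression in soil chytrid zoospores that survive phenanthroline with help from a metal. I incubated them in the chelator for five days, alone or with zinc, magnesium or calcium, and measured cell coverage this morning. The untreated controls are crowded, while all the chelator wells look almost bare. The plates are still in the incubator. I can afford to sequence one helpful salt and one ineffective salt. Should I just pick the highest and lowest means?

A living spore that cannot grow occupies about as little space as a dead one. Your ranking may therefore be mostly noise, and your "ineffective" salt could be keeping spores alive, which would undermine the sequencing comparison.

Keep today's images and give every well fresh medium without chelator or added metal. Handle the chelator-only wells identically, since those spores might recover unaided. Check that the spores remain, gently spinning down and returning any that float. Photograph again in about four days with unchanged settings, confirming that new coverage consists of sporangia.

For each salt and date, subtract chelator-only coverage from salt-plus-chelator coverage. Test these differences across at least three harvests using a beta mixed model with salt, chelator, time and their interactions, nesting wells within harvests and correcting for multiple comparisons.

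Choose your salts from those contrasts. An advantage that emerges only after the change means preserved ability to recover. Evidence for this delayed effect is limited, so your isolate may lack it. If nothing regrows, try milder exposure before paying for libraries.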